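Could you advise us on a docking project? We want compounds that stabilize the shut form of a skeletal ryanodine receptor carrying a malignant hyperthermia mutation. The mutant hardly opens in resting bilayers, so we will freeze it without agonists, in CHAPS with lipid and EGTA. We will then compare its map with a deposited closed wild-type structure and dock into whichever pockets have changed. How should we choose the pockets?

Choose pockets only from a comparison of closed mutant with closed wild type, prepared side by side. CHAPS with lipid can act as an activator, leaving a sensitized mutant mostly open while wild type stays shut. Your planned comparison could therefore select pockets created by ordinary gating.

First record both proteins in bilayers with 2 mM ATP at 40 nM free calcium, since resting recordings conceal sensitization. If the mutant responds much more strongly, plan for its closed class to be a minority.

Match detergent, buffer, grid support and processing, then classify a pilot dataset. Identify closed particles by their inner helices and gate radius. Collect N/(p × f) micrographs, where N is the number of closed particles needed, p is usable particles per micrograph and f is the closed fraction.

If no closed class emerges, postpone docking and try calcium-free calmodulin in both samples, which may yield both states. Evidence for the opening bias is narrow, and some mutants stay closed, so let your pilot decide. Its fractions are not physiological open probabilities.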